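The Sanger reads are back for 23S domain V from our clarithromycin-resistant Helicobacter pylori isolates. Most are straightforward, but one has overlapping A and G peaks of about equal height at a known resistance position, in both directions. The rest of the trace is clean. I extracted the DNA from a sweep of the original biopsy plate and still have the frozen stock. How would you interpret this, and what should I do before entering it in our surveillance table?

This is very likely a real mixture of wild-type and mutant sequence. H. pylori has two copies of the 23S rRNA gene, so equal peaks fit one strain with a mutation in just one copy. However, a plate sweep could also contain susceptible and resistant populations, and peak heights can't distinguish the two.

Streak out the frozen stock, subculture about ten well-separated colonies on antibiotic-free agar, and get a sequence and clarithromycin MIC for each.

- If resistant colonies retain both peaks, the two copies differ. Restreak one and resequence to confirm that it's pure.
- If colonies give either clean A or clean G, with matching susceptible and resistant MICs, you have a heteroresistant population. RAPD or MLST will show whether these are different strains, should your table need that.
- If you recover only wild type, plate the stock on agar containing 1 µg/mL clarithromycin to find a resistant minority. If nothing grows, re-extract and repeat the original PCR and MIC.

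Meanwhile, enter it as resistant on the basis of its MIC, with the genotype recorded as "mixed A/G, plate sweep, resolution pending" and the position. Count it once, even if you recover two types, and freeze those separately. Either explanation means clarithromycin is liable to fail.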